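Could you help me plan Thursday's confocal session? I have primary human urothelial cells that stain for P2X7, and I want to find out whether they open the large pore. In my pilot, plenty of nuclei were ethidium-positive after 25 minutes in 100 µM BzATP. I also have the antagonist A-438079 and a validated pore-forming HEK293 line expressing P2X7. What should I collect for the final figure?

Most people would start by comparing ethidium counts between the two cultures. Even a perfect match would leave your question open, because cells can admit this small dye yet exclude larger ones.

On Thursday, give each culture separate ethidium and TO-PRO-3 wells, treated with vehicle, BzATP, or BzATP plus A-438079. Capture all 25 minutes at intervals of a few seconds, then plot onset times beside positive fractions to expose any lag. Blockable uptake of both dyes supports the pore. If the larger TO-PRO-3 stains only your HEK293 cells, write "ethidium permeability without detectable large-pore formation under these conditions."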